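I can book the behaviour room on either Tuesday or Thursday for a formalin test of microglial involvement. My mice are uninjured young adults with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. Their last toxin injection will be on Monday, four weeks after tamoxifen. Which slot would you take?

Take Thursday. Toxin can remove dorsal root ganglion macrophages even weeks after tamoxifen, so Tuesday risks confusing their loss with that of microglia. By Thursday, their numbers can be back while spinal microglia are still mostly gone. That advice comes from cell counts, with no established effect on behaviour.

Check Wednesday and Thursday tissue in a pilot against toxin-only controls, using Iba1 for dorsal horn and lumbar ganglia and F4/80 for paw skin. Stain your tested mice too, since a spared first phase proves no specificity. Keep Thursday if only microglia are still depleted.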